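A reference strain is supposed to let one culture speak for a species. I've been reading that the one for Gardnerella vaginalis releases no detectable formate, although its relatives do, probably because one of its genes is truncated. A feeding experiment built on it could miss a real exchange between bacteria.

Canola tester lines are likewise supposed to speak for a resistance gene. Yet some backgrounds, for reasons unknown, express the resistance so feebly that blackleg isolates are wrongly scored as overcoming it. In both cases an oddity of the chosen stock becomes the finding, and replication merely repeats it.

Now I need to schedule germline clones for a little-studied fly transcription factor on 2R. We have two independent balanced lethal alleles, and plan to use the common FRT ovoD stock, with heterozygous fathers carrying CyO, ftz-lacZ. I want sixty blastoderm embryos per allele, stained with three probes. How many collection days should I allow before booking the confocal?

Any number I give assumes that the ovoD chromosome is sound at our locus, just as the microbiologist assumes an intact enzyme. For grainyhead (grh) the assumption fails: this chromosome is lethal over grh alleles, probably because ovoD is inserted there. The balancer is more like the canola, since a trusted gene may perform poorly in a particular background. Without maternal grh, ftz-lacZ can go undetected. For our gene these are only suspicions, but I could be booking time for embryos that will never exist.

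So the first fortnight goes to crossing both alleles to ovoD without heat shock. If about a third of adults lack balancers, I'll keep ovoD. If they're missing with both, I'll follow the grh route, making clones over a matching FRT ubi-GFP and hand-picking GFP-negative embryos. The number to screen is then sixty divided by the product of the negative fraction and the correctly staged fraction. If a pilot gave 5% and one half, that would mean 2,400 per allele, and my sorting rate would set the days. Either way, I'll check that half the embryos show lacZ stripes before assigning genotypes to those without.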